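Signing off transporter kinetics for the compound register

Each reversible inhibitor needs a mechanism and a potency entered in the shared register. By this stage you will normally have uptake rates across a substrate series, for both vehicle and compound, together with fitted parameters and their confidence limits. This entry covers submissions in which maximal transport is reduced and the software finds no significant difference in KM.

The width of the inhibited KM interval is the detail to inspect. With little uptake left, it can span fivefold, enough to overlook an uncompetitive component that cuts IC50 about threefold at high substrate.

1. Enter "apparently noncompetitive" for now, with a warning that potency may rise severalfold with substrate. Cycling can enrich inward-facing carriers, which some inhibitors bind preferentially.

2. Collect complete dose-response curves simultaneously at 0.05, 1, and 5 times KM, because this tests substrate dependence directly. Stay in the linear uptake window and keep preincubation identical across assays so that timing does not confound the comparison.

3. Base the final label on IC50(low)/IC50(high) and its confidence interval. The approximate landmarks are 0.2 for competitive, 1 for pure noncompetitive, and 20 for uncompetitive inhibition. Ratios between them suggest mixed binding.

4. Record substrate concentration and buffer beside each IC50. Experience with this shift is confined to a few compounds at one transporter, and different gradients or rate-limiting steps may abolish it, so repeat step 2 for each new system.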